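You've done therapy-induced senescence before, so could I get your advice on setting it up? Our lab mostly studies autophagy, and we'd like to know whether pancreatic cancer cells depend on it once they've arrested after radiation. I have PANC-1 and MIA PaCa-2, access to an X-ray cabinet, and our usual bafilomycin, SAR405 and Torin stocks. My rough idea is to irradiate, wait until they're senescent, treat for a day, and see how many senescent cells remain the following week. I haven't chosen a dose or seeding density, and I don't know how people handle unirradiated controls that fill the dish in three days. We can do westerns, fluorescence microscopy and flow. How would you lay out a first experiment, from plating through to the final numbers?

Keep SA-β-gal out of your final score, even in combination with other markers. It needs working lysosomes, and a day of bafilomycin can leave senescent cells unstained a week after washout, falsely suggesting clearance. Count enlarged, EdU-negative, lamin B1-low cells instead.

I'd start with 10 Gy, treat on day 6 and count on day 14. Both lines are p53 mutant and p16 null, so expect some death and escape, and pilot 6, 10 and 15 Gy first.

1. Seed about 20,000 cells per 12-well well and irradiate the next day. Feed every three days.

2. Passage unirradiated cells separately, then seed them on day 5. Compare each population with its own vehicle, counting controls before confluence.

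3. On day 6, count sister wells for a baseline. Look for enlarged, SA-β-gal-positive cells with low lamin B1 and under about 10% labelling after 24 hours of EdU. Check flux by LC3 western with and without two hours of bafilomycin.

4. Treat triplicates for 24 hours with DMSO, 10 nM bafilomycin, 1 µM SAR405 or 250 nM Torin, then wash out.

5. On days 7, 9 and 14, count Hoechst-positive, propidium iodide-negative cells, allowing for multinucleation. Repeat EdU and lamin B1 on day 14. If polyploidy is common, also count cells above 4C by flow.

6. Report arrested cells per well relative to baseline and vehicle across three independent experiments, scoring escaping colonies separately.

Stain recovery is uncertain in your lines, and all three drugs alter lysosomes, so suspect interference if only SA-β-gal falls. Selective cell loss with both bafilomycin and SAR405 supports autophagy dependence, worth confirming by ATG7 knockdown. If neither works, try 72 hours of SAR405.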